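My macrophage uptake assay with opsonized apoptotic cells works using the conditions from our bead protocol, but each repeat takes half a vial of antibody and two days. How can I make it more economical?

Start by titrating the antibody and shrinking the opsonization volume, since conditions inherited from beads may use far more than your cells need.

1. Test six threefold dilutions down from your current concentration, alongside unopsonized targets. Apoptotic cells are eaten without antibody, so choose the lowest dose that keeps a clear margin over that background.
2. Opsonize at about 10 million cells per mL for 30 minutes, then wash and distribute. At 5 µg/mL, a million targets in 100 µL need only 0.5 µg. Titrate at this same density, because abundant antigen can deplete the antibody.
3. Move to 96-well plates with 30,000 to 50,000 macrophages and about three targets each. A brief spin at 100 × g brings them together, and an hour of uptake is usually enough.
4. Shorten the preparation. If you induce apoptosis overnight, try about 1 µM staurosporine for three to four hours, which suits Jurkat cells. Wash thoroughly and confirm with annexin V and a viability dye.
5. Plate macrophages ahead and label targets before induction, so the assay fits into one day. Running several donors against one target batch saves more time.

Compare the small version with your current protocol once before switching. If the signal falls, restore the antibody concentration first and keep the small volume, which should preserve much of the saving.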